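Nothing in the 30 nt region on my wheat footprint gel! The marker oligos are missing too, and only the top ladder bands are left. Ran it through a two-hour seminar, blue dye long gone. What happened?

You almost certainly ran the footprints off the bottom of the gel. On a 15% TBE-urea gel, bromophenol blue runs at roughly 10 nt and xylene cyanol near 30 nt, so your fragments were not far behind the dye. Losing the markers and lower ladder while the top bands still stain points to overrunning rather than degradation or failed staining.

RNA in the tank buffer isn't realistically recoverable, so for the repeat:

1. Go back to any leftover digested RNA or monosome fraction. Otherwise, digest another aliquot of frozen lysate or powder.
2. Denature samples in formamide loading buffer at 80 °C for 90 seconds, prerun the gel for 15 minutes, and flush the urea from the wells.
3. Run a 15% mini gel at 200 V for about 60 to 65 minutes, checking from 45 minutes and stopping while the bromophenol blue is still just above the bottom.
4. Stain with SYBR Gold for about five minutes and cut using marker oligos on both sides, typically 26 and 34 nt. The footprints may be only a faint smear, so trust the markers.

If material is scarce, run the markers alone first to confirm the timing, then load half your sample. Set the power supply's timer to cut off, too, since a stopped gel tolerates a short wait far better than extra running.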